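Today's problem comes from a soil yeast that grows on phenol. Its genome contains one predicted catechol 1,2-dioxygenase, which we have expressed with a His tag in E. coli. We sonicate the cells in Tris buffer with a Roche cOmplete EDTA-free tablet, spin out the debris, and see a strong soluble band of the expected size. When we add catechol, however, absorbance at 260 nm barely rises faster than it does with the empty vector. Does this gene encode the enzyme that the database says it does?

Make a fresh lysate without the protease inhibitor tablet, and assay it before you judge the gene. That cocktail can remove more than nine tenths of a yeast catechol 1,2-dioxygenase's activity, even though it contains no EDTA. Adding iron or rebuilding the construct would leave that possibility untested.

Start by splitting a fresh pellet. Lyse both halves cold, near pH 7.5 and without EDTA, giving only one half the cocktail. Assay promptly and do not freeze anything. Freezing can destroy the activity, and a day in the refrigerator can cost a crude extract about half.

Follow absorbance at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Run empty-vector and known-active controls, remembering that an enzyme from another species may tolerate a buffer that yours cannot. Subtract the empty-vector slope, then calculate:

U/mL = (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

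Next, add cocktail to some of the inhibitor-free lysate, matching the original dose and exposure time. If activity appears on omission and falls on addition, you have confirmed interference. Score the gene functional and retest any earlier negatives. Until then, your notebook should read "inconclusive, inhibitor interference suspected."

If the unprotected protein degrades, test individual inhibitors in the same way, or purify promptly by metal affinity, desalt, and store at 4°C. Do not count on desalting the old lysate, because we do not know whether the inhibition reverses.

If fresh, inhibitor-free material is still inactive, then turn to iron loading, tag placement and other substrates. The evidence for this sensitivity comes from one enzyme, and the responsible ingredient is unknown, so let the split pellet tell you whether yours shares it.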